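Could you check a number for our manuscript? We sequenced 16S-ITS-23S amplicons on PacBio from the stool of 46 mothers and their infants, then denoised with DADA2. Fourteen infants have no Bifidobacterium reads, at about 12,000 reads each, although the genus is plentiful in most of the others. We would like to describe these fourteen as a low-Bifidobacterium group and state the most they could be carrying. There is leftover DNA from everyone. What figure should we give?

A quick calculation would give 3/12,000, or 0.025%, and could put infants with abundant Bifidobacterium in your low group. The 95% ceiling is really about 3/(N × r), where N is the read count and r is the organism's recovery relative to the community. With these amplicons, r can be so small that a genus making up a tenth of the sample yields no reads. The positive infants may carry different strains, so they do not establish r for the negatives, and no modest safety factor will cover the gap.

Here is the plan, in which the third step matters most.

1. Take a mock community, preferably containing infant bifidobacteria, from extraction through classification. Check that every member appears. A pass applies only to those strains.
2. Classify the fourteen infants' reads before length filtering and denoising, and examine unassigned variants and related genera. An empty search still leaves failed amplification possible.
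3. Test the leftover DNA with different primers. Use either short-read 16S sequencing or Bifidobacterium qPCR paired with total bacterial qPCR, including known positives and extraction blanks.
4. Wherever the signal clearly exceeds the blanks, record the original zero as a false negative. For the rest, base any ceiling on the second assay's validated detection limit, as a share of 16S copies.
5. If you cannot retest, drop both the percentage and the group label. Write: "Bifidobacterium was not detected in fourteen infants by 16S-ITS-23S sequencing (about 12,000 reads each). This method can miss abundant taxa, so these results do not establish absence or low abundance."

Report carriage as a minimum, and remember that a missed genus inflates everything else's percentage. Evidence on how often this happens is thin and differs among labs, so let the mock and the retest show whether your workflow is affected.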